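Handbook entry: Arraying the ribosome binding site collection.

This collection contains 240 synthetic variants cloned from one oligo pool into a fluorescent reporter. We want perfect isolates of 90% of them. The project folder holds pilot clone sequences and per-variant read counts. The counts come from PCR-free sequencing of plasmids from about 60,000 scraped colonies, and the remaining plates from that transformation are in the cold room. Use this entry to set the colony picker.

1. Forecast directly from the existing counts. Counts taken before cloning can overstate recovery because cloning reshapes abundances, but these already describe the plated colonies.

2. Average 1 − (1 − u·p·q)^N over all 240 variants, including undetected ones as zeros. Here N is picks and p is read frequency. Take the pure, readable fraction u and the perfect fraction q from the pilot, since some picks fail.

3. Choose N to reach 90% and pick from the stored plates as usual. No allowance for further cloning losses is needed.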